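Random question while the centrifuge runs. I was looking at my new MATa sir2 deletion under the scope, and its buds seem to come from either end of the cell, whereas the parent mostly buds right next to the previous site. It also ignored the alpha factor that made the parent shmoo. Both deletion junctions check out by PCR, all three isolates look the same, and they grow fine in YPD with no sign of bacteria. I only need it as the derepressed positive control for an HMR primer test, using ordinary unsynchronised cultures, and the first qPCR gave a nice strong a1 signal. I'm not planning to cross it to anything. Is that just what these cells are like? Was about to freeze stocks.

Yes, that's just what they're like, so go ahead and freeze them. Without Sir2, HML and HMR are both expressed, so the cells make a1 and alpha2 together and behave like a/alpha diploids. That switches off haploid-specific genes, which explains both the change from axial to bipolar budding and the indifference to alpha factor. With correct junctions and three matching isolates, the deletion needs no further checking. Keep two or three isolates in 15% glycerol at -80°C, and label them as non-mating.

The one catch concerns the primer test. A MATa strain also makes a1 from MAT itself, and ordinary a1 primers can't distinguish that transcript from the HMR one. Your strong signal shows that the primers amplify, but the parent should be positive too, so it doesn't by itself demonstrate HMR derepression.

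If you only need a positive template, you're all set, provided the no-RT control is clean. To measure HMR silencing, use a MATalpha wild type and sir2 pair, where a1 can only come from HMR. To show derepression in the strains you already have, measure an HML alpha transcript such as alpha2, which should be nearly absent in the parent and clearly present in the deletion.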